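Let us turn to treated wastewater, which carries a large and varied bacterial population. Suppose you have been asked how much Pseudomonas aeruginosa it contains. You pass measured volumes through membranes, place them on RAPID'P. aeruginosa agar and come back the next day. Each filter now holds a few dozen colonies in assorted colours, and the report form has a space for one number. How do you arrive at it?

A quick tally of blue and green colonies would mostly count the wrong species, and would miss the brown-tinged majority of your target. So treat blue, green, brown and their mixtures as candidates. Then transfer each straight onto fresh RAPID'P. aeruginosa agar for 21 ± 3 hours at 41.5 °C, and count only those returning in those shades. Why bother? Some bacteria manage on a filter yet cannot grow on the agar itself. Expect about one candidate in four to disappear, with hardly any real P. aeruginosa among them. That is inexpensive confirmation.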